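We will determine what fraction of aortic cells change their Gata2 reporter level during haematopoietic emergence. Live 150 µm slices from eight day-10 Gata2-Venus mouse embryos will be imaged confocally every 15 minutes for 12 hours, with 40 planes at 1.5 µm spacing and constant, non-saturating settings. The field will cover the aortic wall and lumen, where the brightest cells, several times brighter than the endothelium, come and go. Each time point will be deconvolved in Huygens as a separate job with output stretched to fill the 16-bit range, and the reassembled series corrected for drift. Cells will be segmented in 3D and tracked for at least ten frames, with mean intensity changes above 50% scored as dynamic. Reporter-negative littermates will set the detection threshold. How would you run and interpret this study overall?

Stretching an image to fill the 16-bit range multiplies it by a factor set by its brightest voxels. When each time point is a separate job, each gets its own factor, so a cell's output intensity reports its brightness relative to the brightest object in that frame. Constant microscope settings do not prevent this.

Would that factor vary enough to matter? With a stable bright landmark it might not, but here the brightest cells come and go and are several times brighter than the endothelium. If a cell three times brighter than anything else leaves the field, every remaining cell appears roughly to triple. When another arrives, they all fall by about two thirds. Both shifts exceed the 50% criterion, so steady cells will be scored as dynamic, often in synchrony, and real changes may be masked. The littermate threshold will not transfer either, because stacks containing only autofluorescence will also be stretched to full range.

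As planned, the dynamic fraction would be inflated and uninterpretable. Keep the acquisition, but export the deconvolved data as unscaled 32-bit floats, or use one common factor for all frames and embryos, including the negatives. Alternatively, segment and track on the deconvolved images and measure background-subtracted intensities in the raw stacks. Then apply the threshold and the 50% criterion, and report the fraction per embryo. Existing data can be rescued from the raw files without further imaging.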